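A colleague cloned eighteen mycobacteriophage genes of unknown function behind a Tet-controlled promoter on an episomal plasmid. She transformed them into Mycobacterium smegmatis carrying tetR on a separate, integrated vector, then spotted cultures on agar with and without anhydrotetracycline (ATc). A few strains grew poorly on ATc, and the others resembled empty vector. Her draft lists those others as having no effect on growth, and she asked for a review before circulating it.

Her reproducible positives stand, but the negatives need another test. ATc does not necessarily lift TetR repression fully, so an inhibitory protein can stay below the amount needed to affect growth. More inducer or less repressor may not close the gap. Transformation into cells without TetR is more sensitive, because an inhibitor expressed freely from the start prevents colonies from forming. She should take all eighteen constructs through these steps.

1. Electroporate equal amounts of each plasmid into one batch of TetR-free cells, including empty vector, a known inhibitor, and a no-DNA control.
2. Transform the same preparations into the TetR strain. Normal yields without ATc rule out poor DNA.
3. Plate dilutions on selective agar. Divide each construct's colonies per microgram by the empty vector's in the same host, and repeat independently.
4. Start with a cutoff near 0.01, adjust it to replicate scatter, and repeat borderline cases. Expect inhibitors to fall roughly a thousandfold or more, whereas harmless constructs can fall about tenfold.
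5. Spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, using intermediate doses to rank potency. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can take over within a day.
6. Call a gene inhibitory if either test is reproducibly positive, noting any revealed only without TetR. Call it non-inhibitory at the expression achieved only if it transforms and grows normally without TetR and is negative on induction.
7. Sequence the promoter and insert from TetR-free transformants of negatives. For important ones, compare tagged protein with a known inhibitor by Western blot, since protein can be scarce even when transcript is present.

Missing colonies cannot distinguish killing from arrest. The suggested cutoff also rests on narrow evidence, so her own controls should guide it.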